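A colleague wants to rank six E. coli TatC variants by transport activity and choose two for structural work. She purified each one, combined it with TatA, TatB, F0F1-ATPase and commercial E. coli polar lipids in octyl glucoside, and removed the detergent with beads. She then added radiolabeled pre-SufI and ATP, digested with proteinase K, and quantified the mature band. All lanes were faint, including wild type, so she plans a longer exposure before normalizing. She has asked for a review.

Transport in E. coli Tat proteoliposomes depends on the glycolipid MPIase, which purified subunits and commercial lipids cannot be trusted to supply. Without it even wild type is essentially inactive, so a longer exposure would mostly rank background. She should obtain MPIase purified from E. coli and rebuild all seven preparations.

1. For each, sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Solubilize in 5% octyl glucoside for 15 minutes on ice.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C. Add 1 µM F0F1, 100 µg each of TatB and TatC, and a fixed amount of TatA between 100 and 1,000 µg.
3. Mix for at least three hours at 4°C, discard the beads, and pellet for one hour at 170,000 × g.
4. Make one shared batch of donor liposomes with MPIase and dioleoylglycerol, each at 25% relative to phospholipid. Combine proteoliposomes and donors 4:1 by phospholipid, giving 5% of each. This is the essential repair.
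5. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores.
6. Incubate with labeled precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
7. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, and precipitate with trichloroacetic acid.

Her scoring must also change. Transported SufI may retain its signal peptide, so she should divide all protected substrate, including precursor, by input, correcting for loading.

Before ranking anything, she should confirm that wild-type protection collapses with dioleoylglycerol-only donors, without TatABC or F0F1, with a protonophore, with detergent during digestion, and with a twin-lysine signal. These checks matter because the evidence comes from one laboratory. Activity will still be low, so small differences between variants need independent preparations before they guide her choice.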